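Dear colleague,

Bright spots remain at nerve terminals even after transmitter release has been silenced. The signal reports contact between two of the three proteins that fuse vesicles. Cut the third and release stops, but the spots stay, probably because the other two still hold together.

Similarly, a thawed protein sample with a trace of protective additive can give a reassuringly steady light-scattering signal while most of its protein has precipitated. The aggregates have merely stopped growing. Each instrument reports something short of what its user cares about, which brings me to your plan.

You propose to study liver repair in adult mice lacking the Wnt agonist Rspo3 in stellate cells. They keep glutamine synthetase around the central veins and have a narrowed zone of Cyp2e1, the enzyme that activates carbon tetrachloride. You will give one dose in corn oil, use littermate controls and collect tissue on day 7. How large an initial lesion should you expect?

Your only guide so far is a map of where one necessary component sits, and such maps promise too much whenever a further requirement goes unmet. Your stain corresponds to the bright spots or steady signal, and cell death to release or solubility. Indeed, mice that lose the Wnt secretion gene Wls in endothelium before dosing can escape detectable injury while still staining for Cyp2e1, perhaps because they activate too little of the chemical.

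Yours happen to behave differently, which neither stain nor analogy would tell you. Expect necrosis, reduced mainly in the midzone. A cleaner liver on day 7 could therefore just reflect a smaller wound.

Please measure initial injury in each genotype, using serum ALT and AST and necrosis on day 2. For repair, borrow the schedule used with inducible Wls deletion: carbon tetrachloride first, then three daily tamoxifen doses, with Cre-only controls treated alike. You will need to validate an inducible stellate driver, and confirm that both groups start with comparable damage.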